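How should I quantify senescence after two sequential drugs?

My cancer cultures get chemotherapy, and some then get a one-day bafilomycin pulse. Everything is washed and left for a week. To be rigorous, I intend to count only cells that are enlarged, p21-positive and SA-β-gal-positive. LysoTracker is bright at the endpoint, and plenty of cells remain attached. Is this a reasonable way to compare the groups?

Requiring all three makes your score fail whenever one marker fails. SA-β-gal can stay almost undetectable a week after bafilomycin in cells that otherwise look senescent, creating apparent clearance. LysoTracker offers no reassurance, as it can rebound strongly while the stain remains absent.

Replace SA-β-gal positivity with absence of EdU incorporation over 24 hours. Keep size and p21, with cutoffs around the 95th percentile of untreated cells.

Alongside that, count cells and measure DNA with propidium iodide and RNase before the pulse, at washout and at the end. Use identical gates and retain giant single cells. The polyploid fraction is cells above 4C divided by intact singlets. Multiply by total cells too, because bafilomycin delays diploid regrowth. Support this with IL-8 and VEGF per cell, a death assay and regrowth monitoring.

Ploidy misses arrest at 2C or 4C, and the interference is known mainly from one cell line. Check your own by recording SA-β-gal separately. It should roughly follow your score with chemotherapy alone, while an isolated collapse after bafilomycin suggests interference.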